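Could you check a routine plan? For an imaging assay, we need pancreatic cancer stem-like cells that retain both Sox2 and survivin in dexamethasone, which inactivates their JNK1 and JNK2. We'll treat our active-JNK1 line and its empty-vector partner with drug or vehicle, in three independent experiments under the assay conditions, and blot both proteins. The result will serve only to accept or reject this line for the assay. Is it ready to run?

You are restoring one kinase where the drug inhibits two, and related kinases can control different outputs. Survivin may well stay low, probably because it relies on JNK2, which remains inhibited. That becomes misleading when someone takes the failed rescue to mean that survivin lies outside JNK signaling.

Your decision involves no such inference. A line that loses survivin is unsuitable whether the reason is JNK2 or an unrelated pathway, and separate isoform knockdowns couldn't change that verdict.

So run it as written. Compare drug with vehicle in each line, use the empty-vector cells to confirm that the treatment worked, and accept the active-JNK1 line if both proteins hold up across the three experiments.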